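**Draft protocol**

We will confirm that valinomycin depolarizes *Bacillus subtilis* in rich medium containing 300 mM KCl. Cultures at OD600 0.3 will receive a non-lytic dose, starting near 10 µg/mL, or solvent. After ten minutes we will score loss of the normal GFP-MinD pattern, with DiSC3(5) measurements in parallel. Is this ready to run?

**Comments**

Insufficient potassium is the usual worry, but this medium supplies enough.

Reading voltage from localization can mislead when a protein follows a membrane domain and binds regardless of potential. MurG apparently does so: valinomycin clusters its domains, probably through MreB, leaving large and small foci. Lipid II binders also give large foci, and only the remaining signal separates the patterns.

MinD, however, needs the potential for normal binding, and pairing it with this dye is the established test. Proceed as drafted.

1. Treat with valinomycin or solvent for ten minutes.
2. Score loss of polar and septal MinD.
3. Measure DiSC3(5) in parallel, and report depolarization when both readouts agree.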